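A yeast biologist would expect a methanol-inducible gene to give a blank colony blot without methanol. Yet I read that strongly secreting Pichia can stain fully anyway. Probably the promoter is slightly active, protein collects on the membrane, and the stain saturates. The proper blank is a strain lacking the gene.

My note from this is that a small share of a large output can be a large signal.

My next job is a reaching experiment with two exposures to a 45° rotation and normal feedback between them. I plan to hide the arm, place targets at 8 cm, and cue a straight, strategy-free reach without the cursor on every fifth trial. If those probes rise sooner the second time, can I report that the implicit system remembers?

My cue is like withholding methanol: the strategy is still there, and I am only asking it to stay silent. Early relearning is my strong secretor, because people retrieve a large aim almost immediately. Some probably leaks through, and identical schedules won't cancel unequal amounts. Saturation isn't my problem, though, so nothing like diluting a sample will help.

I couldn't make that claim, since interleaved probes can show savings while implicit adaptation stays level or drops. I'll instead ask for the intended aim before every reach, in both exposures, and subtract it from hand angle. Ten no-feedback cycles aimed at the target will close each exposure. Separately, washout feedback is known to dampen adaptation, so I'll read any decrease against a first-exposure group given just as much normal-feedback practice.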